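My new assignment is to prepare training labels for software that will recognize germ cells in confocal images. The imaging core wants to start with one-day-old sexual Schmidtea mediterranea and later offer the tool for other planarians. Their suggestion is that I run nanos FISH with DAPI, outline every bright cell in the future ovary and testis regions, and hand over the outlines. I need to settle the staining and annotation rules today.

The software will learn whatever I mislabel. Only around 40% of anteroventral nanos-positive cells in these hatchlings express piwi-1, and the rest are likely somatic, so I'd be teaching it a 2.5-fold female overcount even though its male counts would be right. I'll add a piwi-1 channel and reserve the germ cell label for nuclei ringed by both transcripts within one slice. Using klf4l would leave almost half the female germ cells unlabeled. Support for these proportions is slim, so I'll check them here and double-stain afresh for every other age or species.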